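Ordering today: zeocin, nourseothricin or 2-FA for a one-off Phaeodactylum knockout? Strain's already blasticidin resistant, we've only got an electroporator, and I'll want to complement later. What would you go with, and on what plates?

Order zeocin, electroporate a Cas9 plasmid carrying Sh ble, and save nourseothricin for complementation. Blasticidin resistance won't interfere with either. I'd skip 2-FA, since it requires knocking out APT too. If you do need a DNA-free knockout, electroporate Cas9 ribonucleoproteins against both genes and select on 10 µM 2-FA plus 5 µg/ml adenine, which improves recovery of APT knockouts.

For zeocin, use half-salinity f/2 with 1% agar and 100 µg/ml of the drug, because high salt weakens it. Add it below 55 °C and store the plates dark. Let cells recover for about 24 hours before plating, include a no-DNA control, and expect colonies in two to three weeks. Subclone before final genotyping, as they're often mosaic.

For complementation, use about 200 to 300 µg/ml nourseothricin on the same agar, checking that it kills your knockout. Put silent changes in the rescue gene's guide site so Cas9 can't cut it.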